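In rat kidney reperfused after arterial clamping, leaked Evans blue goes unseen by brightfield in thin fixed sections, although vessels that receive dyed blood stay clearly blue. Expect the bisected kidney to be dark blue throughout, and albumin immunostaining to mark tubules across the corticomedullary boundary within an hour. Scoring blue tubules therefore reports almost no leak where albumin is widespread, so map leak by immunostaining.

These are not like-for-like comparisons, because the views differ in thickness, processing and imaging, and may come from different kidneys. The short light path and dye loss during processing are both possible causes. Some albumin may also enter tubules before the dye is injected. Immunostaining is workable in each case, though not shown to be better on matched sections, and it cannot tell when or by what route albumin arrived.

This holds for Sprague Dawley rats after 45 minutes of warm arterial clamping and one hour of reperfusion. Check before relying on dye in other species, injury models, frozen or thick sections, or fluorescence imaging.

Anyone planning to score leak by dye should compare adjacent sections from a blue kidney and its unclamped partner, left unstained, immunostained for albumin, and run without primary antibody. Trust the dye only if it matches the specific albumin staining.

The dye remains useful for gross leak and for tracing blood entry. Inject 50 mg/kg in 1 mL of saline intravenously about five minutes before releasing the clamp, and include dye-exposed nonischemic controls. At harvest, weigh, bisect and photograph each kidney. Controls show blue vessels against pale cortex. Calculate 100 × kidney weight / body weight as supporting evidence, remembering that trapped blood also adds weight and color. In unstained sections, read blue red cells as blood that arrived after injection.

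For immunostaining, start with rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Follow with peroxidase-conjugated secondary antibody at 1:400 for 50 minutes, diaminobenzidine (DAB) for five minutes and hematoxylin for one minute. Hemoglobin develops DAB without antibody, so quench endogenous peroxidase and run no-primary and DAB-only controls on injured tissue.

Expect light staining of vessels and small absorption droplets in uninjured kidneys, and exclude both from scoring. Once the controls look right, the first score to try is the percentage of tubules per zone with brown lumens or diffusely stained cytoplasm.

By default, map leaked albumin by immunostaining, and keep Evans blue for gross leak and blood entry.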